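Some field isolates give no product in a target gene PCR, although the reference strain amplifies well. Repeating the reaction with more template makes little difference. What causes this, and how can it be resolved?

The likeliest cause is sequence variation under a primer, especially near its 3′ end, because primers designed from one reference often miss divergent field strains. Next come inhibitors or poor DNA, which adding more extract may not help. Less often, the isolates are a different species, or the gene is deleted or interrupted by an insertion.

The quickest way to separate these is to run a conserved control PCR, such as 16S for bacteria or ITS for fungi, on the same extracts. Alongside it, run the target PCR on neat, 1:10 and 1:100 template, and on reference DNA spiked with each failing extract.

If dilution restores the band, or the extract suppresses the reference, you have inhibition. Use diluted DNA, clean it on a column or add BSA at about 0.4 µg/µL. If the spiked reaction works but the conserved control fails, extract again from a fresh culture.

If both controls work, suspect the primer sites. Try an annealing gradient extending about 8°C below your usual temperature, and pair each original primer with a new partner to find which one fails. The lasting fix is to align sequences from several strains and move the primers into conserved regions, adding degenerate bases where needed. Sequence the control product before ordering much, since that cheaply catches misidentified isolates.

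Should two independent internal primer pairs also fail, amplify from the flanking genes with a long-range polymerase. A shorter product than expected suggests a deletion, and a longer one an insertion. Whole-genome sequencing of two or three failing isolates is the fallback.

Until then, record these isolates as unresolved. Dropping them or calling them gene-negative could hide the very variants you are looking for.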